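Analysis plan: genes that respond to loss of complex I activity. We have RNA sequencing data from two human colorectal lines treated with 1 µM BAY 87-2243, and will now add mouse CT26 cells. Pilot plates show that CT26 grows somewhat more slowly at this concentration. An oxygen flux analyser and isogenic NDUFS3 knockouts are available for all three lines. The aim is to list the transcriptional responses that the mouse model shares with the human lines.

Sequencing will wait until blockade is shown to be complete in every line. Mouse cells may need roughly twenty times more of this compound, and growth can slow while much respiration remains. Using 1 µM throughout could make underdosing look like a species difference in gene regulation.

1. We will titrate each line, reaching at least 20 µM in CT26. At 0.1% DMSO, this requires a fully dissolved 20 mM stock.
2. We will record basal oxygen consumption, then add inhibitor, oligomycin, separately optimised FCCP, and rotenone with antimycin A.
3. After subtracting each well's final rate, we will divide treated by vehicle FCCP rates and select the lowest dose giving nearly zero.
4. Parental and knockout cells will receive that dose for 72 hours with pyruvate and uridine. Growth inhibition in knockouts will disqualify it, but a high concentration alone will not.
5. In permeabilised cells, ATP synthesis must collapse on pyruvate and malate and persist on succinate.

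Expression will be compared at each line's validated dose, reusing the human data only if 1 µM passes.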